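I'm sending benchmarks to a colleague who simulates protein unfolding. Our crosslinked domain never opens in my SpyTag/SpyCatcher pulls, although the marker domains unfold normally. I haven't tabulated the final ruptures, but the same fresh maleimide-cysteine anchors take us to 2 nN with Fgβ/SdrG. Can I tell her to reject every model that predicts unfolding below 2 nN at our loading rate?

Tabulate those ruptures first, because your covalent tethers may have broken earlier. Reversible handles reload their anchors, probably strengthening them through force-driven ring hydrolysis. Your SpyCatcher tethers were each stretched once, on weaker, unopened rings.

Take single tethers with the full marker pattern and send her their detachment distribution and loading rates. She should reject only models predicting unfolding at forces those tethers regularly survived. To probe higher, use Fgβ/SdrG. The explanation remains unconfirmed, but you can check whether hydrolyzing both anchors beforehand raises your rupture forces.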